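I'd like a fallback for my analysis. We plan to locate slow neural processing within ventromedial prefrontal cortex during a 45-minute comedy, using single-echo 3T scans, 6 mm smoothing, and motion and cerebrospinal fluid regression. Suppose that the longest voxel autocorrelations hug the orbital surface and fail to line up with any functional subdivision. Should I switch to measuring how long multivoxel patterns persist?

Before changing measures, ask whether your top scorers have something else in common. When a background trait raises a score, the cases rich in it look special for the wrong reason. Geneticists run into this when disease genes seem distinctively wired into networks, partly because they belong to functional families that are wired that way regardless of disease.

Your slowest voxels would share a location beside the sinuses, where temporal signal-to-noise ratio (tSNR) is poor. With processing like yours, poorer voxels can show substantially longer autocorrelation. The likely explanation, still untested, is slow fluctuation from movement, breathing and drift, and motion regression doesn't necessarily remove the association. You could mistake it for slow neural processing, and pattern persistence draws on the same signals.

Experience differs between labs, so start with a scatterplot of your own decay times against tSNR. For that, divide each voxel's mean, saved before denoising, by its standard deviation over time. Regress tSNR out of the map. Then obtain an independent acquisition, preferably from a different scanner, give it its own regression, and see whether the residual maps correlate before comparing them with functional subdivisions.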